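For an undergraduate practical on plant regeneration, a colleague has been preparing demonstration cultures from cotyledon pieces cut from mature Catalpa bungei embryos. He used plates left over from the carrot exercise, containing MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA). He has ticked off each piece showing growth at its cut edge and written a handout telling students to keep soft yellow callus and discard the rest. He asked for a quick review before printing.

Both the plates and the handout need changing. On the carrot recipe, this material will probably produce brown callus that dies after transfer, so the ticks promise little. Restart whole embryos on MS containing 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid, separating the cotyledons once they emerge. Tell students to save firm green callus, which the handout currently throws away. It can yield embryogenic tissue later, following cytokinin-rich culture on DKW medium and then MS salts again. Little is known about other seed sources, so rehearse the sequence before term.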